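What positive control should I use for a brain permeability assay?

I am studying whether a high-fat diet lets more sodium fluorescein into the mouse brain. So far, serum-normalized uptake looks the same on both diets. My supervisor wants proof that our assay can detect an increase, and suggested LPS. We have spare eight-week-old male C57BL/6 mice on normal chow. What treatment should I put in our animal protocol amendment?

Ask for two intraperitoneal injections of 2 mg/kg O55:B5 LPS, 24 hours apart. Give each under red light at ZT13, which is an hour into darkness on a 12:12 cycle, and calculate both from the starting weight. Run your fluorescein assay 24 hours after the last one, alongside mice given vehicle on the same schedule. Include weight checks and humane endpoints.

It is tempting to request one shot with permission to escalate, but you may go straight from ineffective to lethal. Even in the evening, 3 mg/kg hardly moves fluorescein entry, which would make a sound assay look broken. At 5 mg/kg you get some leak and start losing mice. Repeating the lower dose should give a steadier signal with almost no deaths. The leak accompanies lingering brain inflammation, though why repetition helps has not been established.

The evidence is thin and not every lab sees the same thing, so verify survival and increased uptake in a handful of animals. If the signal disappoints, check your light cycle, injection times and LPS thaw history first.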